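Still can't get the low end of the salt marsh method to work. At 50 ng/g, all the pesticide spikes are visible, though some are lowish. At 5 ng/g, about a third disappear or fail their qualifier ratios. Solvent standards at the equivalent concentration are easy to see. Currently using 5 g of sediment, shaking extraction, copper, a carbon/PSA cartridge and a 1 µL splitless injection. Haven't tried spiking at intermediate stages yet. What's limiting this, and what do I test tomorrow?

Matrix is the likeliest limit, since the solvent standards are fine and failing qualifiers suggest coeluting background. Next come losses on the copper or cartridge, which would explain the lowish recoveries, then a dirty inlet.

Tomorrow, fit a fresh liner, pool some unspiked extract, and run duplicate portions spiked at the 5 ng/g equivalent before copper, before the cartridge and just before injection. Include an unspiked portion, a sediment spike and bracketing solvent standards. Read the results in this order:

- If the final spike fails, the problem is detection. For interfering peaks in the unspiked extract, choose cleaner ions or add cleanup, and check m/z 64 and 256 for leftover sulfur. For tailing or weak peaks on a clean baseline, try analyte protectants and pulsed splitless injection.
- If losses begin at the cartridge, try 3:1 acetonitrile/toluene elution, because carbon retains planar pesticides. Check the blowdown too.
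- If they begin at copper, check its form. Fine powder degrades organophosphates and heptachlor, so try the gentler 10 to 40 mesh granules, activated and rinsed acid-free. Otherwise use less and cut contact to about 10 minutes. Either change may not suffice at 5 ng/g, so recheck recovery and sulfur removal.
- If only the sediment spike fails, improve extraction with thorough sodium sulfate drying and repeated acetone/hexane extractions.

Use matrix-matched calibration, and hold off on extracting more sediment, which adds background along with analyte. If interference persists, move to GPC or tandem MS, or validate a higher reporting limit for those compounds.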